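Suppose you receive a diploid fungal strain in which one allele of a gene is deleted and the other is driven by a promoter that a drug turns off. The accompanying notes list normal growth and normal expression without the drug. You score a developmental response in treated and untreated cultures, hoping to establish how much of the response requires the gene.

Question 1. Why might these two measurements give too small an answer?

Both come from cells that have lost an allele and the gene's own regulation. Such cells can grow and transcribe normally yet respond poorly. Whatever was lost during construction is missing from both cultures, so comparing them cannot reveal it.

Question 2. What should you measure and calculate?

Score the response in the wild-type parent, the conditional strain and that strain with a copy restored under its native promoter and terminator. Run them together, with and without drug. From the wild-type (W), untreated (U) and repressed (R) values, calculate U/W for the starting defect, R/U for repression and R/W for the total. Correct R for any proportional effect of the drug on wild type. Read U/W first, using its confidence interval across independent cultures.

Question 3. What if R/U is near 1, but U/W is low and the restored copy rescues the response?

The gene affects the response, and the defect may have been nearly maximal before treatment. Rescue repairs both dosage and regulation, so test the heterozygous deletion if you need to tell them apart.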